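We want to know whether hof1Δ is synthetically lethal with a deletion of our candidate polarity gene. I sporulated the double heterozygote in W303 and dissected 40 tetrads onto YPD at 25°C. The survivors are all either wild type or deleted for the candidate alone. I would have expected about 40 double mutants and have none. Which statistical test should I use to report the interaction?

No test can establish an interaction here, because your hof1Δ single mutants are missing too. In W303 they die on YPD at 25°C, whereas synthetic glucose medium lets most of them grow.

Repeat the dissection on nonselective synthetic complete glucose plates at 25°C, wait up to a week or so, and stay on synthetic medium for patching and genotyping. If the genes are unlinked, each genotype should make up about a quarter of the spores. Missing doubles support synthetic lethality under those conditions only once both single mutants are recovered about as often as wild type.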